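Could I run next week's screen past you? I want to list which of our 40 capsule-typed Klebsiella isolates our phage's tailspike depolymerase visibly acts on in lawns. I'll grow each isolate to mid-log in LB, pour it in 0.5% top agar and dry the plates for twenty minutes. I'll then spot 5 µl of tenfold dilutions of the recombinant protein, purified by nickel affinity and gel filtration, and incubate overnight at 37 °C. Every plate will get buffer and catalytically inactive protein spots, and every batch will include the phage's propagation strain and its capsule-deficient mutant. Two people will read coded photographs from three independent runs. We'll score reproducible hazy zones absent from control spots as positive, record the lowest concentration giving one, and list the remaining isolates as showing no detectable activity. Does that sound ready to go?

A hazy zone appears when a patch of lawn scatters less light than its surroundings. Capsule removal can cause this, but so can slower growth, partial killing or physical disturbance of the soft agar. The useful question is therefore what a spot would look like if the depolymerase did nothing to that isolate.

Salt, residual imidazole or the drop itself could leave a mark, but the buffer spots would show the same effect. Contaminants from the expression host are reduced by two purification steps, and any that remain should largely accompany the inactive protein too. That control also covers effects of tailspike binding without cleavage. Because the protein is recombinant, phage multiplication is not a credible source of clearing. The capsule-deficient mutant gives a further check that haze in the propagation strain depends on capsule.

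Real activity could also be hidden. An isolate making little capsule on LB might offer too little contrast, while a very mucoid one might replace capsule quickly enough to obscure digestion. The dilution series helps reveal weak responses, and the propagation strain would expose a dead enzyme batch. Neither guarantees that every susceptible capsule will be detected, but the aim is to list visible activity in lawns, and the label of no detectable activity respects that limit. Similarly, the lowest effective concentration reflects diffusion and lawn density as well as catalysis, which is acceptable for a recorded detection threshold. Spotting before the lawn has grown is reasonable, since the enzyme can act on capsule as it is made, and drying limits running between spots.

None of these risks survives as a reason to alter the screen, so it should go ahead as planned. Reproducible haze that is absent from both control spots is very likely to reflect the enzyme's catalytic activity, and there is good reason to be confident that the resulting list will show which isolates it visibly acts on under these conditions.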